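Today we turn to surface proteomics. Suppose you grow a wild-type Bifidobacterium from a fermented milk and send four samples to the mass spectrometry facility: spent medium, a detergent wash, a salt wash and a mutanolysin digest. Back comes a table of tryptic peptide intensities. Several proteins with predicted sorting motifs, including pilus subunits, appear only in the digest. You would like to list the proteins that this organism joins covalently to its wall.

Your instrument has identified proteins, but their ordinary tryptic peptides say nothing about how they were held. Anything lodged firmly enough to withstand both washes can be liberated when the wall is cut apart, whether or not a sortase ever touched it. For now, label the table "tightly wall-associated proteins."

To go further, process a sortase-free strain alongside the parent, or mutate the motif of each candidate you care about. Remember that removing only the housekeeping enzyme can leave a pilus sortase working. Analyze the same cell equivalents, meaning optical density times culture volume, and verify that a known non-covalent binder turns up in the washes.

Now follow each candidate across all four samples. Does it move into the medium or a wash in the mutant? That supports anchoring that depends on sortase or the motif, even if plenty remains in the digest. An unchanged profile leaves the matter open. To demonstrate the bond itself, purify the walls and search specifically for the peptide still carrying its peptidoglycan fragment, which a routine database search will miss.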